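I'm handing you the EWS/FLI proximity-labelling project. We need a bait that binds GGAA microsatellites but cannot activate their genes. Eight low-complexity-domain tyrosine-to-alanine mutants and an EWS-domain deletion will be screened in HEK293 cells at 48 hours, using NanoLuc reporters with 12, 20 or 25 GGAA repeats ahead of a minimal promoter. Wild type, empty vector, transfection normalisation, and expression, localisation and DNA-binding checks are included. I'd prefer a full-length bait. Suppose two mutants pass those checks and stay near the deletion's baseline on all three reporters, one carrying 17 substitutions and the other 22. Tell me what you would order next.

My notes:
Two full-length candidates, both quiet on three reporters. The tempting order is a ligase fusion of the 17-substitution mutant, since it is closer to wild type and should keep more of its partners. Before that, I need to be clear about what their silence establishes.

A protein that was absent, cytoplasmic or unable to bind DNA would be silent too, but the checks exclude those. Poor transfection is normalised, and wild type shows that the assay responds. An unlucky repeat length is also unconvincing, because 12, 20 and 25 span a useful range and all agree. More reporters of this kind would teach me little.

What they all share is the setting: transient plasmids, repeats beside a minimal promoter, HEK293 cells, 48 hours. The real genes are driven from microsatellites in chromatin, often at a distance, in Ewing cells, where the fusion assembles with itself and recruits remodellers such as BAF. A weakened domain could fail to drive a nearby minimal promoter yet still do enough at native enhancers. Both mutants keep a good share of the domain's roughly 37 tyrosines, so that is a credible risk. Matching the deletion at the reporter's floor cannot distinguish dead from partly active, and I can't assume five more substitutions settle it. If the bait still activates, the proteomics would subtract away the very partners we want to find.

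So I'll order a knockdown and rescue in A673 cells: an shRNA against the endogenous fusion's 3′ UTR, with resistant constructs for both mutants, wild type, the deletion and empty vector, carrying the intended ligase tag and expressed near native levels. I'll measure NR0B1, NKX2-2 and a few other microsatellite targets by RT-qPCR, and confirm occupancy at those loci. Mass spectrometry waits for that result. I'll take the 17 if it binds without rescuing expression, otherwise the 22, and the deletion only if both fail and it binds. I'm unsure either mutant will pass, but confident this comes first.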